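Faint antibody staining suggests that HIV-1 loses its capsid shell inside the nucleus. In fact, a host protein covers the shell. In T cells, displacing that protein with a drug and extracting with methanol restores the signal.

Likewise, vesicles that contain an enzyme but escape an antibody against its precursor seem to hold the cleaved form. Yet they appear in cells without detectable cleavage, possibly because folding hides the precursor's site. Both readings confuse being unreachable with being absent.

Exercise.

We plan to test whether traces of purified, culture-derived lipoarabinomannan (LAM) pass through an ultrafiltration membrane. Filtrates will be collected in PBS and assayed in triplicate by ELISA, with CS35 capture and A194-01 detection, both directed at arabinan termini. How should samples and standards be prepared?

Solution. The assay infers quantity from one kind of site, so covered sites go uncounted. The termini correspond to the capsid surface and precursor site, and their cover is probably succinate and other esters. A leaky membrane could therefore look tight.

Because esters are covalent, they need hydrolysis instead of displacement. Mild alkali makes LAM saturate this sandwich at about 8- to 10-fold lower concentration. It also strips the anchor's fatty acids, which impairs direct coating but costs nothing overall with antibody capture. Incubate filtrates and standards in 0.25 N NaOH, initially for two hours at 37 °C, then neutralize and desalt. Check recovery, and measure the detection limit before calling any filtrate negative.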